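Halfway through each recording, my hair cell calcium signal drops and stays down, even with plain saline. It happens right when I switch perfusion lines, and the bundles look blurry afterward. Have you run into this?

A sudden drop with blurry bundles most likely means the switch is shifting your focus or moving the tissue. Since saline does it too, I'd look at the plumbing first.

The quickest check is to refocus after the drop. If sharp bundles and the signal both return, it was movement. A short z-stack before and after will show how far things went.

These are the causes I'd consider, likeliest first:

- A pressure or flow mismatch can lift the tissue or flex the coverslip. Set the reservoirs to the same height, match their flow by timed collection at around 1 to 2 mL/min, and anchor the tissue firmly under a harp or pins. Aim the inlet away from it, and adjust the suction to keep the bath level steady.
- A bubble from the idle line can lodge under a dipping objective, in which case refocusing won't help. Clear the lens, prime every line right to the manifold, and let solutions reach working temperature beforehand so they release less gas.
- A temperature difference can shift focus, usually over tens of seconds. Run both lines through the same inline heater, placed after the manifold.

If the cell bodies come back into focus but the bundles stay splayed, the surge has probably damaged them. Lower the flow and use a fresh preparation.

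Before using more tissue, image fluorescent beads stuck to the chamber floor while switching between two saline lines. If they blur, the problem is in the chamber or optics. If they stay sharp, suspect your tissue anchoring. Mount the valve off the stage and leave slack in the tubing, since a small tug is enough.

If switching still disturbs things, keep the bath flow constant and apply drugs through a local pipette aimed away from the bundles. For existing recordings, exclude the data after the switch, because renormalising won't recover a lost focal plane.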